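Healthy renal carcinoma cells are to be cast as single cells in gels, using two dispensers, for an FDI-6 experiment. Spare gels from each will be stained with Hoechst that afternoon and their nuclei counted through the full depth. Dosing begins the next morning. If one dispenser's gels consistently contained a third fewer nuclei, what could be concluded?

Settling is the obvious worry, but counting through the full depth includes cells that sink.

The plan does let one stained structure stand for a whole cell, which is risky when injury can suppress the signal. Impaired T cells in tumours, for example, can escape receptor-binding probes, probably because their receptors are too sparse or bind too weakly. Likewise, three days of high-dose FDI-6 can leave about half of cells without a Hoechst-visible nucleus, with no reliable warning from a dead-cell dye. Such cultures need counting by whole-cell stain, with absent and fragmented nuclei reported.

That failure requires exposure, however, and these gels are counted the day before any drug is added. Each healthy cell should show its nucleus. Use ordinary nuclear segmentation, and conclude that one dispenser delivers about a third fewer cells per gel.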